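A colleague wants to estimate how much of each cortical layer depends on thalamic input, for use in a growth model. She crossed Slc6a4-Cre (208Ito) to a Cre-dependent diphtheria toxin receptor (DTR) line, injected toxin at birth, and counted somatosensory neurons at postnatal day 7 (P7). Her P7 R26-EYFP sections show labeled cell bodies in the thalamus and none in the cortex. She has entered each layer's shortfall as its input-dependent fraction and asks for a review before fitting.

Hold the fit, because some of those neurons were probably killed directly. This driver weakly labels layer 6 at birth, and the label is gone by P7. Recombination is permanent, but visible fluorescence need not be, and little receptor is needed for killing. Expect to lose about half of the Tbr1-positive layer 6 neurons, a loss the model would credit entirely to missing input.

The first two steps below matter most.

1. Map the reporter at birth, when the toxin was given, including the cortex. Treat any faintly labeled population as a possible target. Here that includes layer 6 and the raphe as well as sensory thalamus.

2. Stain for dying cells and microglial accumulation every day through P7. Deep-layer death can peak five to six days after dosing and then subside, so both early and final sections may look reassuring.

3. Count survivors in every layer in fixed-width strips. Report 100 × ablated count / control count, using toxin-treated Cre-negative littermates. Use layers unlabeled at dosing, here 2/3 and 5, as specificity controls. Check the thalamic lesion too, since labeled cells do not always die.

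4. Make the thalamic lesion without the driver by electroporating DTR into the thalamus at embryonic day 11.5 and giving toxin at birth.

5. Remove layer 6 alone by electroporating the cortex at the same age and dosing in the same way.

Enter a deficit, such as that in layer 4, as thalamus-dependent when step 4 reproduces it and step 5 does not. Leave layer 6 out of the fit for now, although lost thalamic connections may contribute to its decline. The expected size and timing rest on limited evidence, so take the model's values from these new counts.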